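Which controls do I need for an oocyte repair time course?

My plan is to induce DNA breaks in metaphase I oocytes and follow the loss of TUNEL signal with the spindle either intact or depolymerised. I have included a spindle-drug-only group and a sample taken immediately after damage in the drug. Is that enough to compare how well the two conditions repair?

Both controls can pass while your comparison comes out backwards. In mouse oocytes, damage followed by recovery in nocodazole disorganises bivalents, and TUNEL can fall below normal recovery levels despite persisting damage. Neither of your controls combines damage with recovery in the drug, so validate that condition directly.

Sample undamaged, freshly damaged and recovered oocytes in both arms. First score cruciform shape and normal SMC3 and SMC4 axes, and distrust TUNEL wherever structure differs between groups. Run alkaline comets on some oocytes from every group, adding neutral comets for double-strand break claims. Work out (recovered − undamaged)/(freshly damaged − undamaged) per assay and replicate, and believe better repair only when comets confirm it. Low TUNEL with lingering tails and disordered chromosomes means under-detection.

For supporting evidence, check whether the chromosome-to-pole ratio of phosphorylated MDC1 rises normally, and compare with taxol, which preserves structure better.

Blocked enzyme access is the likely but unproven explanation. With another species or drug, use these checks to find out whether the problem occurs.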